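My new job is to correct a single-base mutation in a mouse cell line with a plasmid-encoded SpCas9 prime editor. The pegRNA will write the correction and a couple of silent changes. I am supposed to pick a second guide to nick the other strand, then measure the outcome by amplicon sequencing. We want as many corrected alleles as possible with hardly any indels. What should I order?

My reflex would be to list nearby NGG PAMs, but that could leave me with nothing, or only with PE3 guides that nick unedited DNA too and risk extra indels. I want PE3b candidates, with spacers matching the edited allele. So I'll write out that allele, silent changes included, and scan for NAG as well as NGG.

NAG is a weak PAM, yet it can be enough. There is at least one mouse cell line site where, in a setup like mine, an NAG PE3b guide gives nearly half again the editing obtained without a nicking guide, and indels stay well under 1%. Whether my locus behaves that way is for me to find out.

I need triplicate transfections of the NAG candidate, my best NGG candidate and a non-targeting guide, with editor, pegRNA and total guide amount unchanged. Untreated cells will show the sequencing background. I'll order all three guides, fix my indel ceiling now and adopt the highest corrector beneath it, even if that means dropping the second nick.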